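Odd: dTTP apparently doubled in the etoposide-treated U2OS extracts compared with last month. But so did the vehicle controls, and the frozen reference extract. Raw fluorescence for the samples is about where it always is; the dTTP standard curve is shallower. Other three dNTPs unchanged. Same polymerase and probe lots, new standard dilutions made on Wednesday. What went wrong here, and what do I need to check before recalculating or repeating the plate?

Wednesday's dTTP standards are most likely at about half their labelled concentration. Weak standards give a shallower curve, so the same sample fluorescence reads as twice as much dTTP. The frozen reference doubling too makes this a calibration problem, with no evidence that the pools changed.

I'd check in this order:

1. Look for a dilution error in Wednesday's notes and tubes. An extra twofold step, a wrong pipette setting or a different starting stock would explain it. A uniformly halved slope suggests the first dilution, while a discrepancy that grows down the series suggests a repeated transfer error.
2. Check the parent stock by absorbance at 267 nm, using an extinction coefficient of 9,600 per molar per centimetre. A 50 µM dilution should read about 0.48 over 1 cm. Thaw and mix it completely first, since partly thawed stocks are uneven.
3. Consider degradation if the concentration is right, especially after many thaws. Absorbance cannot distinguish dTTP from dTDP or dTMP, so this needs an unopened aliquot for comparison.

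The quickest decisive test is one small plate with Wednesday's series, a fresh series from the same stock, another from an unopened stock, blanks and the reference extract. If both fresh curves restore the old slope and reference value, Wednesday's dilutions were at fault. If only the unopened stock does, replace the parent stock. If neither does, check the dTTP template mix, blank subtraction and concentrations entered in the analysis.

You can recalculate if Wednesday's series is off by a constant factor on that plate and your samples were within the linear range. Correct the standard concentrations by the measured factor, refit the original curve and confirm that the reference returns to its usual range. Otherwise, repeat just the dTTP assay. Avoid borrowing last month's curve, because fluorescence varies between plates.

Meanwhile, your etoposide-to-vehicle ratios should still hold if only the slope changed, since the error cancels.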